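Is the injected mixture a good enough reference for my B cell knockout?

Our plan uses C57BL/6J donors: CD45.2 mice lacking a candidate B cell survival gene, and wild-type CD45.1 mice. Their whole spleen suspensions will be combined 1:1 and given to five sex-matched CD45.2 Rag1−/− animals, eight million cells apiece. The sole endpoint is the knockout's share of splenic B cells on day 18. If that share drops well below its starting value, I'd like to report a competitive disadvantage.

For that endpoint, the injected mixture will do.

It becomes a misleading reference when people read out CD8+ T cells. After this same transfer of C57BL/6J spleen cells into CD45.2 Rag1−/− animals, wild-type CD45.1 CD8+ cells beat wild-type CD45.2 ones severalfold by day 18, so a CD8+ claim needs a parallel group with two normal donors. B cells from the two strains stay even in those same spleens, as do CD4+ T cells. You are measuring B cells, with the background, host, organ and day for which that balance is known.

Here is how to do the usual analysis.

Keep an aliquot of the actual suspension you inject. Stain it for viability, CD19, CD45.1 and CD45.2, and record the ratio of knockout to wild-type cells inside the B cell gate. Use that measured value, since equal numbers of splenocytes need not supply equal numbers of B cells.

Give the cells intravenously, then stain the day 18 spleens with the same panel. Gate on live CD19+ singlets before splitting by marker. The hosts have no mature B cells, but they have plenty of CD45.2 myeloid and NK cells, which would distort a ratio taken across all leukocytes.

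For each animal, work out log2[(CD45.2 B cells/CD45.1 B cells on day 18)/(the same ratio in the aliquot)]. A score of zero means the knockout held its place, −1 means it fell behind twofold, and −2 means fourfold.

Plot all five scores with their mean and confidence interval, and compare the mean with zero. Replicate with independent donors as you would for any mouse experiment.

"Competitive disadvantage" is the right phrase for a negative score, as it doesn't commit you to either slower division or faster death. Keep your design, and if the knockout B cells consistently lose ground relative to input, report it in those words.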